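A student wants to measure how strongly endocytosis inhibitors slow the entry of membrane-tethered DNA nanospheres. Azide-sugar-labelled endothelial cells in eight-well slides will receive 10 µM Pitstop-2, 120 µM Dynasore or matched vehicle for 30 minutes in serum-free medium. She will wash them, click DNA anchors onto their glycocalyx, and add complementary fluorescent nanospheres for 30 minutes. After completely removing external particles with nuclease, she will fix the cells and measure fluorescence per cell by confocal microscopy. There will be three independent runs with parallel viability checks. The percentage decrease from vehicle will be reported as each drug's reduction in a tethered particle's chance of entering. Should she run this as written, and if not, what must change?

A dimmer cell after nuclease treatment could mean that each tethered particle was less likely to enter, but other things would look the same. Toxicity is one, and the parallel viability checks reasonably cover it. Differences in leftover surface fluorescence are excluded by complete digestion, while solvent and serum withdrawal are shared with the vehicle wells.

The strongest remaining rival is that treated cells carry fewer particles to begin with. The drugs are applied before the anchors are attached, and thirty minutes of disturbed trafficking could change surface glycan abundance, accessibility or cell spreading. Internal fluorescence reflects the number tethered multiplied by the fraction entering, so a cell that binds half as many particles and internalises them normally would appear 50% inhibited. Extra binding could equally hide real inhibition. Loading may turn out to be unchanged, but nothing here measures it, and three runs would simply repeat any bias.

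A weak effect would also be ambiguous. As written, the drugs are washed away before the click reaction and the uptake period. Both are reversible, and endocytosis can recover substantially over that time, so she risks measuring cells that are no longer much inhibited.

Both compounds also have off-target actions. Those would matter if she assigned entry to clathrin or dynamin, but her claim concerns only each drug's effect, so additional pathway controls are unnecessary.

She should make two changes. Keep each drug or vehicle present, serum-free, through anchoring and uptake. Add matched wells for every condition, washed but not nuclease-treated, and compare the background-corrected ratio of nuclease-resistant to total cell-associated fluorescence with the vehicle ratio. Altered tethering is a risk rather than an established effect, but I am confident that a per-particle claim needs this denominator.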